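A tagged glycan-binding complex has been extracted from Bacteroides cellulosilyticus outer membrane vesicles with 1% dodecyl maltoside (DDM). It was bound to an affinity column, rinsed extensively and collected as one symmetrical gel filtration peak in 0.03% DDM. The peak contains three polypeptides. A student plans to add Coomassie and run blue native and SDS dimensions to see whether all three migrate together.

The preparation follows from how spots form. An intact complex travels to one position in the native lane. SDS then separates its subunits at right angles to that lane, so they appear in one vertical line. Anything that spreads the complex in the first dimension blurs this line.

Crude vesicle extracts can suffer such spreading, possibly because dissolved membrane lipid remains after clarification. For those samples, dilution in 0.5% DDM and reconcentration on a 100 kDa ultrafilter can help.

This complex, however, has undergone affinity purification and gel filtration, which have already separated it from the bulk membrane material. An ultrafilter wash would add handling and risk loss or dissociation, so the student should proceed as planned.

Keep the sample cold in native sample buffer, add G-250 to about a quarter of the detergent concentration just before loading, and run with the usual blue cathode buffer. Soak the excised lane in SDS buffer and run the second gel. Three vertically aligned spots support a shared complex, although its mass against soluble standards is only approximate.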